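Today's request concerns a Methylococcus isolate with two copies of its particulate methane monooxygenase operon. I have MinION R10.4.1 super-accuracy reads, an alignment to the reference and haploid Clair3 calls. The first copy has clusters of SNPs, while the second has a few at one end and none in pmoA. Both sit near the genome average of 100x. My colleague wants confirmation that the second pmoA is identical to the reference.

I must rebuild each copy from reads reaching well into its unique flanks, counting those reads before trusting the consensus. Variant-rich duplicates can trade reads, leaving depth intact while diluting real SNPs until Clair3 and most other callers miss them. I will look for split allele fractions in the full pileup and see whether they clear in the anchored set. Medaka, with the matching model, may recover lost calls, although evidence for that is sparse. Unless the anchored reads almost uniformly support the reference, my answer is "unresolved".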